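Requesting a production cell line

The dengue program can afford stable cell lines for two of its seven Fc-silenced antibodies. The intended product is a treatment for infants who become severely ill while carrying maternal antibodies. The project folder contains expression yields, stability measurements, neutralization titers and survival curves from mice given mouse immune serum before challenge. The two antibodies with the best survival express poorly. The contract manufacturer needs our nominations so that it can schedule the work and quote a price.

1. Hold the nominations until all seven have faced human serum. Infants carry human antibodies, and treatment probably depends partly on outcompeting them. Mouse serum presents different competitors and may have disqualified an effective, easily manufactured clone.
2. Source two or more primary-infection donors whose serotype differs from the challenge. Test them individually, because repertoires vary.
3. Measure suppression on K562 cells at each serum's most enhancing dilution. Divide the 48-hour infected percentage with candidate by the serum-only percentage, looking for under about 0.5 at 1,000 ng/mL. Across epitopes, this is a better guide than neutralization or avidity.
4. Rerun the survival study with those sera, piloting each because doses do not transfer. Use nonimmune serum, a nonbinding Fc-silenced antibody and a proven protector to verify the model.
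5. Check the ratios against survival. The cutoff has little evidence behind it and cannot disqualify a clone by itself.
6. Nominate from the human-serum protectors, using yield, stability and mouse-serum performance to rank them. Record that neither animal model is validated against clinical outcomes.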